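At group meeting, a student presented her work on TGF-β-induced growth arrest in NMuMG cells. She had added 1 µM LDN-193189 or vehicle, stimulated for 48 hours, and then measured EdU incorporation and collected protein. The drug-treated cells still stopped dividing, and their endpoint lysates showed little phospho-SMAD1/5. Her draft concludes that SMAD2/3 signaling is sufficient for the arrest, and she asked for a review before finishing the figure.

The conclusion is premature, chiefly because these cells probably still signaled through SMAD1/5. LDN-193189 at 1 µM fully suppresses the response to BMP4, but it only dampens the response to TGF-β. Her endpoint blot could easily miss this, since the phosphorylation is often transient even without a drug.

The essential change is to give 0.125–0.25 µM SB-431542 along with the LDN-193189. A possible source of the surviving signal is TGFBR1 acting on SMAD1/5 that inhibited ACVR1 continues to recruit. Although that mechanism has not been demonstrated, light TGFBR1 inhibition finishes the block and leaves most SMAD2 phosphorylation in place.

She should begin with an early time course and fix her harvest at the strongest signal, likely around the first hour. At that time she should compare resting cells with TGF-β-treated cells receiving vehicle, LDN-193189 only, low SB-431542 only, the two combined, or 10 µM SB-431542. The last condition shows what losing both arms looks like. Two further dishes, BMP4 alone and BMP4 with LDN-193189, will establish drug activity.

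After blotting for phospho-SMAD1/5 and phospho-SMAD2, she should normalize the intensities and work out (inhibited − unstimulated) / (TGF-β alone − unstimulated). The evidence for the residual band is qualitative, so she needs her own figure for it. She should then titrate SB-431542 within the combination, stopping at the lowest concentration that restores resting phospho-SMAD1/5 with phospho-SMAD2 close to its uninhibited value.

Transcripts provide the next check. She should see much weaker induction of ID1 and ID3 with continued induction of JUNB, and should cut the SB-431542 dose if JUNB suffers.

She can then repeat the EdU assay. Arrest that persists under the validated combination would support her draft. Cells lacking both SMAD1 and SMAD5 would make the case firmer, whereas a knockdown might leave enough protein to mislead her.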